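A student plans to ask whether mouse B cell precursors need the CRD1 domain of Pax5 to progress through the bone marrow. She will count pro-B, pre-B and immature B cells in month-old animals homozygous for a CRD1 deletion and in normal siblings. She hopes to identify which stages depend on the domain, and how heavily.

**1. What does her comparison change besides the domain?**

It changes dose. Without CRD1, homozygous pro-B cells contain roughly double to triple the normal Pax5. The extra protein probably covers for some lost activity, so she may underestimate the requirement.

**2. What should she add?**

She needs the deletion over a null, which brings protein nearer normal and aggravates the defect. Crossing Δ/+ with +/− yields Δ/−, +/−, Δ/+ and +/+ in equal proportions. She should count Δ/−, +/− and +/+ beside her homozygotes, identifying pro-B cells without CD19. She should also stain a retained part of Pax5 at matched stages, subtract the background of non-expressing cells, and normalise to wild type.

**3. If a stage fails only in Δ/−, what should she conclude?**

The requirement is dose-dependent. That result would not prove compensation, because a single weakened copy might provide too little protein early on, even if +/− mice look normal. She should show both mutant genotypes with their protein levels and reserve unqualified claims for defects found in both.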